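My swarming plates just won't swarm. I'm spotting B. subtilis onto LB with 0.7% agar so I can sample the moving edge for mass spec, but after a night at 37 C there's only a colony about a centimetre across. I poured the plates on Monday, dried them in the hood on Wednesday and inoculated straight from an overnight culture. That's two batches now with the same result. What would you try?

My best bet is that the plates are too dry, but check the strain name first. Laboratory strains such as 168 and PY79 don't make surfactin and won't swarm under these conditions. They carry the surfactin gene cluster, but the activating enzyme, Sfp, is defective.

- Use fresher plates. Pour 25 ml of LB with 0.7% agar the same day or the evening before. Dry them open in the hood for about 10 to 20 minutes, then another 5 to 10 after spotting.
- Use actively growing cells, since a dense, motile inoculum shortens the lag. Grow to OD600 0.5 to 1, concentrate gently to about OD 10 and spot 5 to 10 µl.
- Keep the incubation humid. Put the plates in a lidded box with wet paper towels at 37 C, away from the fan.

To separate the causes in one go, compare 10, 20 and 30 minutes of drying, with NCIB 3610 as a positive control. If only 3610 swarms, test your strain on 0.3% agar. Swimming there shows that its flagella work and points to a surfactin or swarming regulation defect. You can then check for surfactin by mass spec in cell surface extracts and culture supernatants, running 3610 alongside as a known producer. If neither strain swarms, try 0.6% or another agar brand, but don't go much lower or you may be sampling swimmers.

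Inoculate in the morning and check hourly. A good swarmer can cross the plate in about five or six hours, so overnight incubation may leave no edge to sample.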